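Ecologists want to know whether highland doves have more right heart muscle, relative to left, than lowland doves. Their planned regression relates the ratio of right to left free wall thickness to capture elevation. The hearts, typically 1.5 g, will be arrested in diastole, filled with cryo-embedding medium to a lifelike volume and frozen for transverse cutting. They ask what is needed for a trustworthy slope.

Work backward from the slope. Each ratio comes from two walls frozen around a watery filling, which presumably expands as they stiffen. The thinner right wall can split with just one stroke volume inside, so lifelike filling endangers the numerator.

It follows that the filling should merely keep the cavities visible. Halving the stroke volume estimate, 0.175 × M^1.05 mL, gives 0.0875 × M^1.05 mL per ventricle, with M being grams of heart. A 1.5 g heart gets 0.13 mL. The half is provisional, so confirm intact walls in frozen spares, then keep one fraction across elevations.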